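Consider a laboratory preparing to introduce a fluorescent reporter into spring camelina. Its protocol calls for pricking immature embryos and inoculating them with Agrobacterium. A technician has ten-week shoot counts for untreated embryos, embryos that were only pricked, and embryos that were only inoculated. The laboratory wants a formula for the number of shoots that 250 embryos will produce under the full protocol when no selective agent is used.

The usual calculation multiplies the pricked yield by the fraction of yield remaining after inoculation, but it wrongly assumes that inoculation must affect wounded and intact embryos alike.

Each dish's count reflects its whole treatment history. Let U, A, P, and C be shoots per starting embryo for untreated, inoculated-only, pricked-only, and combined treatments. Pricking multiplies the baseline by P/U, and inoculation multiplies it by A/U. Writing any joint effect as k gives

C = U × (P/U) × (A/U) × k.

The usual calculation sets k to one. In immature camelina embryos, A is close to U, so C is approximately kP, and k can be between two and three. The prediction can therefore miss more than half the shoots. Since k appears in none of the three existing measurements, further replication cannot reveal it. C must be measured:

1. Collect mid-walking-stick embryos (1.2–1.6 mm, 12–14 days after pollination) and pre-culture for three days.
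2. Set up all four treatments and a pricked mock inoculation, each with at least three dishes of 20.
3. Where assigned, make three to five hypocotyl pricks with a 0.3 mm needle, then inoculate immediately at OD600 0.3–0.6 with 150 µM acetosyringone.
4. Infiltrate at 450 mbar for three minutes, release gradually, wait twelve minutes, and blot. Co-cultivate for 48 hours in the dark at 21°C.
5. Grow on initiation, elongation, and rooting media for four, two, and four weeks, respectively, with 150 mg/L Timentin and no hygromycin.
6. Using dishes as replicates, estimate C and test whether C − P exceeds A − U.

The forecast is 250 × C, provisionally about 750 shoots, to be recounted during elongation.

The evidence that k exceeds one is narrow, and the mock checks whether media and handling are responsible. Remeasure for each genotype or strain, where k could fall below one, and estimate yield under selection separately.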